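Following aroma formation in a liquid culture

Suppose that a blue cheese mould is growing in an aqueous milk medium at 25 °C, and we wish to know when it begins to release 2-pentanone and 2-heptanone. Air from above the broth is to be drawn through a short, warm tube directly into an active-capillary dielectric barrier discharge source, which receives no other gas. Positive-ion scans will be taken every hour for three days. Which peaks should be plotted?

Plot the protonated molecules, at m/z 87 for 2-pentanone and m/z 115 for 2-heptanone.

Before assigning peaks from this kind of source, consider how much water reaches the discharge. In very dry air, with less than about 5 ppmv of water, ketones of three to seven carbons give mostly fragments even when no collision energy is applied. An analyst working in dry cylinder gas therefore has to humidify the carrier to see mainly intact ions.

Here the gas has been standing over an aqueous broth, and it reaches the source without being dried or diluted. It is close to saturation at the culture temperature, so ionisation is soft and the ordinary procedure applies.

1. Keep the transfer tube warmer than the culture, so that water and analytes do not condense in it.
2. Record the headspace of uninoculated medium at the same temperature and flow. This shows what the medium and tubing contribute.
3. Add known amounts of each ketone to separate portions of medium, and sample them in the same way. These standards establish the response and the working range in a matching background.
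4. Acquire full scans of the culture with fixed source settings. Hydrates may appear 18 units above the protonated molecules. At higher concentrations, proton-bound dimers may appear at m/z 173 and 229, and they should not be counted as new metabolites.
5. Subtract the medium blank and plot m/z 87 and 115 against time. Because isomers share a mass, confirm the identities against standards by collision-induced dissociation or gas chromatography if other isomers are plausible.

The broth already supplies the water that soft ionisation needs. Connect the vessel as planned, without a humidifier, and take a sustained rise of each protonated molecule above the blank as the onset of detectable release.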